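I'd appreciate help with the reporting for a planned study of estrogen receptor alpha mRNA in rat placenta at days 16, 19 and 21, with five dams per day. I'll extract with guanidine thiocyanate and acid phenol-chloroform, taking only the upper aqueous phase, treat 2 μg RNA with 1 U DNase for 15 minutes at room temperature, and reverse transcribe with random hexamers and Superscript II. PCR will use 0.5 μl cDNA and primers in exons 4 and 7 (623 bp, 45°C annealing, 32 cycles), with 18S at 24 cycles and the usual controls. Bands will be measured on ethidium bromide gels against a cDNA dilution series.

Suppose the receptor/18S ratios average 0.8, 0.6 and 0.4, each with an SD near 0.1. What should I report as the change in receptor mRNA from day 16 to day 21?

Since PCR amplifies DNA from any source, it is worth asking whether the receptor band could come from something other than mRNA. Acid phenol extraction leaves most genomic DNA out of the aqueous phase, and DNase reduces it further. More decisively, primers in exons 4 and 7 are separated in the genome by three introns totalling many kilobases, so surviving genomic DNA would not yield your 623 bp product. The 18S assay lacks that protection, but ribosomal RNA is so abundant that residual gene copies would contribute negligibly.

Reagent contamination with cDNA or old PCR product could give a band of the right size, but it would appear in your usual no-template and no-RT controls. A shared contaminant would also have no reason to decline with gestational age. DNA contamination is therefore not a credible explanation for this pattern, and your dilution series provides the check that band intensity tracks input.

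The mean ratio falls from 0.8 to 0.4, a difference of 0.4, with day 19 sitting 25% below day 16. Taking the dam as the experimental unit, five per day with SDs near 0.1 gives a standard error for the difference of about 0.063. The 95% confidence interval is then roughly 0.25 to 0.55 ratio units, and the difference is about six times its standard error. Use one-way ANOVA across the three days with Tukey comparisons on the individual values for your final statistics.

Report that placental estrogen receptor alpha mRNA, normalized to 18S and measured by semiquantitative RT-PCR, fell by about 50% between days 16 and 21, from 0.8 ± 0.1 to 0.4 ± 0.1 (mean ± SD, five dams per day).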